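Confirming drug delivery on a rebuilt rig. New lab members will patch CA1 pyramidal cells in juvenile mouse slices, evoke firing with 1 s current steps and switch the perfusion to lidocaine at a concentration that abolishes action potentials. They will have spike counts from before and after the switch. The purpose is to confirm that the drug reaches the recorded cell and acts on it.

Use the step counts as planned. They can overlook an activator such as Hm1a, which shifts threshold a few millivolts in juvenile CA1 with little effect on sustained firing. A fully blocking dose of lidocaine takes the count to zero, which a step cannot miss.

1. Choose a current that reliably evokes about ten spikes, so that their loss will be obvious.
2. Repeat it every 20 seconds for several minutes, because you need a stable baseline.
3. Switch to lidocaine and keep the current the same, so that the sweeps remain comparable. Note when firing stops.
4. Try a larger step, to confirm that the cell has done more than drift just below threshold.
5. Check membrane potential and access resistance, since a failing recording can also fall silent.
6. Wash out the drug and watch for spikes to return, as recovery argues against rundown.

If firing disappears in a healthy cell and returns on washing, sign off the perfusion system.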